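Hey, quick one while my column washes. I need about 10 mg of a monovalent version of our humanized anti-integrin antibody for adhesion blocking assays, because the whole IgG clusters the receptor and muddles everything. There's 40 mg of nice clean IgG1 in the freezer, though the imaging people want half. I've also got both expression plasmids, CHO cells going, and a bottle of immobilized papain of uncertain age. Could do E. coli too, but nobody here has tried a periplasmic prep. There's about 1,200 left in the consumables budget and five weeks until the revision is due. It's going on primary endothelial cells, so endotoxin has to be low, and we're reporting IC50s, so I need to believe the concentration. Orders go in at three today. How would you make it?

I'd digest your 20 mg share with fresh immobilized papain. Expect 9 to 11 mg of Fab from a theoretical 13, so it's tight, but takes only a week. Before three, order papain, cysteine, endotoxin tests and any protein A or endotoxin removal resin you lack, which should fit your budget.

Exchange the IgG into 20 mM phosphate, 10 mM EDTA, pH 7, at about 10 mg/mL, and add fresh, neutralized cysteine to 20 mM. Pilot 0.5 mg at 37 °C with mixing, checking 2, 4 and 16 hours on a gel, then scale up. Remove the beads, collect the protein A flow-through and polish by size exclusion into PBS, since traces of F(ab')2 or aggregate will cluster your receptor. Some VH3 Fabs bind protein A, so check the pilot eluate and use CH1 resin if yours does.

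Clean the system and sizing column with 0.5 M NaOH, use endotoxin-free buffers and aim below 0.1 EU/mL at your top dose. Measure A280 using the Fab's own calculated extinction coefficient.

Also order primers today to put a stop codon after the heavy chain cysteine that pairs with the light chain. If the digest falls short, transient CHO expression can top you up in about three weeks. In that case, use excess light chain plasmid and check non-reduced intact mass before pooling, since some humanized heavy chain fragments form inactive, Fab-sized homodimers that would inflate your IC50s. Skip E. coli, given the endotoxin and learning curve.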